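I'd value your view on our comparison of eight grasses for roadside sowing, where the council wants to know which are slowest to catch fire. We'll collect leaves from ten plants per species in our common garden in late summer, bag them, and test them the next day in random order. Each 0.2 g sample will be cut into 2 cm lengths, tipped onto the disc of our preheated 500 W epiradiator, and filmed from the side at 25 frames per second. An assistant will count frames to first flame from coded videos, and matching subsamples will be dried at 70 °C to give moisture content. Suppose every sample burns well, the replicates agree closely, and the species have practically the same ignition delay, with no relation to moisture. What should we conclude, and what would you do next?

Close agreement would show that the test is repeatable, but the missing moisture effect would make me doubt that it can discriminate. Water takes energy to remove, so wetter leaves should generally ignite later.

Bagging could have evened out the moisture overnight, particularly in paper, but your subsamples will show whether a useful range remained. Timing is an unlikely culprit, since frames are 40 milliseconds apart and delays should last seconds. Coding and random order make observer bias or heater drift poor explanations too. Cutting exposes edges and removes differences in plant architecture, yet it leaves thickness and most of the water unchanged.

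The disc concerns me more. Besides radiating, it is a hotplate touching the leaves and an ignition source for their vapours, and at full power it may be several hundred degrees hotter than ignition requires. With only 0.2 g scattered on it, the first thin edge to make contact could dry and flame almost at once, while the rest is still wet. Time to first flame would then mostly reflect the apparatus, giving just the uniform success and tight replication you describe. I think this is the likeliest explanation, although the grasses could really be similar. Differences hidden by such severe heating might still matter when the source is a cigarette end or a brief spark.

You should conclude only that these species were indistinguishable under this exposure, and give the council no ranking or assurance of equivalence yet. Next, I would reduce the heating by holding samples on a mesh above the disc, with a small pilot flame at a fixed position. Choose the height using fresh and oven-dried leaves of one species, raising the mesh until their delays clearly separate, then repeat all eight there, recording failures to ignite as results. If the species still match in a test that plainly responds to moisture, the similarity becomes worth reporting.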